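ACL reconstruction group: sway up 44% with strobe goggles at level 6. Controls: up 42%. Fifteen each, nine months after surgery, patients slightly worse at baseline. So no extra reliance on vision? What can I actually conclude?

You can conclude that the strobe increased sway substantially in both groups, and that you found no evidence of extra visual reliance in the patients on this task at this setting. You can't yet conclude that there is none. With fifteen per group, you have 80% power only for a difference of about one standard deviation, so a moderate effect could easily be missed.

Here is what I'd do next, in order:

1. Put a confidence interval on that two-point difference. If individual increases had a standard deviation of 25 points, for example, the 95% interval would run from roughly 17 points less to 21 more in patients. Claiming equivalence requires an interval that excludes any difference you'd consider clinically meaningful.

2. Test the group by condition interaction on log-transformed sway, which compares proportional changes. Report raw changes too, because the patients' higher baseline means a similar percentage is a somewhat larger absolute increase.

3. Plot each person's response. A few strongly vision-dependent patients can disappear in a group mean, though you'd want repeat trials before labeling anyone.

4. Consider what the task could reveal. Two-legged stance lets patients lean on the good limb, and a single strobe level may disrupt everyone about equally. Higher levels usually block more vision but also flicker more slowly, so they aren't necessarily harder or better at separating groups. A faster setting may separate them better in ankle instability, but that is tentative and would need testing after ACL reconstruction. If you have single-leg data, compare the operated leg with controls, since the other leg may also be affected.

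For the paper, you could write: "Stroboscopic vision increased sway by 44% in patients and 42% in controls, with no evidence of a greater proportional effect after reconstruction at this setting," followed by the difference and its interval. Give the lens's clear and opaque durations, since level 6 varies between brands. The baseline gap needs its own interval and doesn't itself indicate visual reliance.

For a follow-up, I'd use single-leg stance or hop landings with eyes open, a fast and a slow strobe setting and, for stance, eyes closed. Counterbalance the order, treat the settings as categories, and test the group by setting interaction before pooling them. Detecting a difference of half a standard deviation takes about 64 per group.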